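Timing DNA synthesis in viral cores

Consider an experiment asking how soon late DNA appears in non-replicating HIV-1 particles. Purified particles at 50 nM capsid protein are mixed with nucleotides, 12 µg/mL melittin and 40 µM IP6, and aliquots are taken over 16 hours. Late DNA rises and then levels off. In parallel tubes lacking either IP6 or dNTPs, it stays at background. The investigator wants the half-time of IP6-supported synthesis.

Begin by expressing each late DNA measurement as a fraction of the final plateau. Subtract the no-dNTP background from both values, and divide the corrected count at each time by the corrected plateau count. The half-time is where this fraction crosses 0.5. Interpolate between the neighbouring samples, or fit a curve that allows for the initial lag. Do this separately for each independent reaction and report the mean and spread.

Calling the synthesis IP6-supported takes more care when melittin is scarce. Below roughly 2.5 µg/mL at this particle input, limited evidence suggests that late products can accumulate without added IP6, perhaps because the core remains partly wrapped in membrane. Such an assay needs a melittin titration with and without IP6 before it can be interpreted.

Here the dose is well above that range, and the tube lacking IP6 confirms that late synthesis depends on the supplement. No further titration is needed. The ordinary half-time answers the question and should be reported with the temperature and dNTP concentrations, since both affect the rate.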